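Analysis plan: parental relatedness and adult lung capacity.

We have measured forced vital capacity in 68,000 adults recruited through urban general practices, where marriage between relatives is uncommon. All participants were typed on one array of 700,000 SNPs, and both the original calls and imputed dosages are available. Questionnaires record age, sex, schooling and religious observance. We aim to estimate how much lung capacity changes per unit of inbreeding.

The exposure will be F_ROH, the genomic share of long runs of homozygosity. These runs capture the rare recessive alleles thought to drive depression. The convenient alternative, F_UNI, includes chance matching of common alleles, giving β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). With so little true inbreeding in this cohort, that dilution could be severe.

1. We will analyse original autosomal calls by ancestry, without linkage pruning, excluding SNPs below 5% minor allele frequency and SNPs or participants above 3% missingness.
2. PLINK will identify runs using `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
3. F_ROH will equal summed kilobases divided by 3,000,000.
4. We will regress capacity on F_ROH, age, sex and ten principal components. Sensitivity analyses will add religious observance and schooling, although inbreeding may itself affect schooling.
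5. Because the advantage of F_ROH has not been found consistently, we will obtain F_UNI with `--ibc`, compare its attenuation with the variance ratio, and check which predictor dominates a joint model.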